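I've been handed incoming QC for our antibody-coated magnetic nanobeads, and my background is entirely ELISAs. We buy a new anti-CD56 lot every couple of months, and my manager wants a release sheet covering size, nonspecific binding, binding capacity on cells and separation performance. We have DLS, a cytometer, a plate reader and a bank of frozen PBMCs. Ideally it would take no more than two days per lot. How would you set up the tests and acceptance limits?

Run each new lot beside a retained good lot on the same PBMC donor, much like bridging ELISA kits. Treat these limits as provisional, then refine them from repeat reference runs and your first five to ten lots.

On day one, run triplicate DLS at a fixed dilution in filtered buffer. Accept a Z-average within 15% of the reference and a polydispersity index below about 0.2, or no more than 0.05 above it. Compare bead concentration by absorbance on the plate reader, then thaw PBMCs and rest them overnight, requiring at least 85% viability.

On day two, titrate six twofold bead doses on Fc-blocked cells, keeping cell number, volume and time fixed. Detect bound beads with a fluorescent antibody against their coating or antibody species, before adding other mouse antibodies. Accept a top-dose signal within 20% and a half-maximal dose within about 1.5-fold of the reference. For nonspecific binding, require under 2% bead-positive B cells at the working dose.

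Record that signal as apparent binding at the stated dose. One incubation can level off well below capacity, possibly because the beads that bind well run out first. If your manager needs the maximum, repeat 30-minute cold incubations with fresh beads until the signal stops rising, starting with three rounds and using B cells to track background.

Then separate duplicate samples of about five million cells, counting and staining the input and both fractions. Start with at least 90% purity and 70% recovery, each within ten percentage points of the reference. Use a noncompeting CD56 clone, and count CD56-positive T cells as targets.

Let separation decide borderline cases, and repeat the run if the reference fails. Reserve plenty of vials from one donor, and never freeze the reference beads.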